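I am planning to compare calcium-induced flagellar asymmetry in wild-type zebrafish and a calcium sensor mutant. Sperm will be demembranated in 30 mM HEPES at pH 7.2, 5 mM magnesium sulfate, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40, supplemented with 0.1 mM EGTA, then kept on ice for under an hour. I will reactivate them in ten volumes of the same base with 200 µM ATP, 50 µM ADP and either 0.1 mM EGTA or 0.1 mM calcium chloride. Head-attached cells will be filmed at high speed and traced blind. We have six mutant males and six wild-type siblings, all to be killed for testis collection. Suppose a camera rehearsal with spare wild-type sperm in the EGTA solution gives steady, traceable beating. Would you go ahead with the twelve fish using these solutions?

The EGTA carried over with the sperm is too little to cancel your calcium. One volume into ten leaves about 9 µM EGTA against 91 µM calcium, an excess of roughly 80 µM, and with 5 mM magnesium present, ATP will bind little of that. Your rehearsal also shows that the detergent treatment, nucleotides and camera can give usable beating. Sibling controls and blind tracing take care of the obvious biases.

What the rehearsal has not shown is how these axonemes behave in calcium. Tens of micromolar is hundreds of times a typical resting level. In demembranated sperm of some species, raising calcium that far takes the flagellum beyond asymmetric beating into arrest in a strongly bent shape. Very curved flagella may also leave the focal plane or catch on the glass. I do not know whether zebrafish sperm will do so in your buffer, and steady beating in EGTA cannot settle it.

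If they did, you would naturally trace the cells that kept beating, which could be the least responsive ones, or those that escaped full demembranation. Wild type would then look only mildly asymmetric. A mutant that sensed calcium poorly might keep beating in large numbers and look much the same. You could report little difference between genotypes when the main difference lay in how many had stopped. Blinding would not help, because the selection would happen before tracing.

You therefore need conditions that keep as many cells as possible beating in calcium, and experimental results in zebrafish indicate that this depends on ATP. Your 200 µM can support beating in EGTA yet abolish it in 0.1 mM calcium, whereas about 50 µM allows a slower, asymmetric beat. I could not have predicted that from the recipe. The interaction is unexplained and the evidence is limited, but you risk having no calcium waveforms at all from males that can be used only once.

Do not go ahead with these solutions. Keep the calcium and the 50 µM ADP, and titrate ATP from 50 to 200 µM in 50 µM steps on spare wild-type sperm, with an EGTA sample beside each calcium sample. Adopt the concentration that sustains the largest beating share in calcium, probably the lowest, throughout the experiment. When you then use the twelve fish, score every attached cell in several fields and report the fraction beating beside the waveforms, so that any selection between genotypes is visible.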